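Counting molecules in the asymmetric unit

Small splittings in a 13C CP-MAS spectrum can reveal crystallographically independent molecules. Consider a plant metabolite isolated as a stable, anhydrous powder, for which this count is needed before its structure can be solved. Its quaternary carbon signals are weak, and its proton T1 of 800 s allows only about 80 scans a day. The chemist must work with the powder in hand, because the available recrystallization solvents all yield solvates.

Prolonged averaging is inefficient here, and introducing a relaxation agent from solution would change the form. Solvent, however, is unnecessary. Half an hour of dry ball-milling at 30 Hz with 1.6 mol% anhydrous copper(II) chloride can shorten proton T1 as much as a thousandfold while leaving the polymorph intact. Spin diffusion probably carries the copper's effect into the crystals. Afterwards, measure T1 and wait 1.3 times that value between scans. The method's generality is uncertain, and fragile or copper-reactive solids may transform, so always confirm that the powder diffraction pattern is unchanged.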